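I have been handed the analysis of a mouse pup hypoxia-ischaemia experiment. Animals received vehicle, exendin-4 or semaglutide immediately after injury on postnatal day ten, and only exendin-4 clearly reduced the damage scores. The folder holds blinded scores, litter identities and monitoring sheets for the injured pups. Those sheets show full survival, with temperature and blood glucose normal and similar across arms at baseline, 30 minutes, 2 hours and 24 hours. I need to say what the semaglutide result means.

I would distrust a null like this if semaglutide had driven down the pups' blood sugar. That can happen after hypoxia-ischaemia at doses where exendin-4 is tolerated, and the added injury and deaths can conceal protection. Here, though, glucose was measured in the injured animals themselves, early and late enough to catch such a fall, and it stayed normal. Nobody had to assign scores to dead pups either. I have no reason to request glucose supplementation, and I can analyse the scores as they stand.

I will compare each drug with vehicle using an ordinal model that accounts for litter, and report effects with confidence intervals. I will also compare the drugs directly, since one reaching significance does not show that they differ.

If the semaglutide interval excludes a worthwhile benefit, I will write that this regimen gave no useful protection. If it is wide, I will call the result inconclusive and calculate the sample size needed. Drug exposure and treatment timing are the next things I would examine.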